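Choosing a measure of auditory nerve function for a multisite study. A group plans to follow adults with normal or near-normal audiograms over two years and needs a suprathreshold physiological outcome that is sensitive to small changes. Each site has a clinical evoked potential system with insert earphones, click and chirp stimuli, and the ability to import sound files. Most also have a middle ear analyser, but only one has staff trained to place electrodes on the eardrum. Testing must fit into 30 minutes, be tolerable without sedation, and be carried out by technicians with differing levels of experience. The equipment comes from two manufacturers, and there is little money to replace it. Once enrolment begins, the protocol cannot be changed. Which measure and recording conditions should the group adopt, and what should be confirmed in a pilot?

The group should adopt click-evoked ABR wave I amplitude, recorded with gold foil ear canal electrodes. It reflects auditory nerve output directly, and these electrodes give a larger wave I than mastoid ones without needing eardrum skills. Middle ear reflexes are less direct and unavailable at some sites.

Use the same imported 100 microsecond click everywhere, with alternating polarity, at about 11 per second and one comfortable level near 110 dB peSPL. Record from high forehead to ear canal, filtering at 100 to 3000 Hz, with impedances below 5 kΩ. Two runs of 2000 sweeps take about six minutes per ear. Measure peak to following trough, scored centrally and blind. Keep each participant on one system, and track otoscopy, tympanometry and extended high-frequency thresholds where available, since these help explain amplitude changes.

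The pilot should retest about 20 to 30 people on separate days with different technicians, including some on both systems. Confirm matched acoustic output, comparable filtering, comfort and timing, and above all that retest error allows the expected change to be detected with the planned sample. Aim for an intraclass correlation above 0.8.

Include a shared chirp file in the pilot, and adopt it only if wave I is more repeatable, since built-in chirps differ and mainly enhance wave V. Match it to the click's flat spectrum and energy. At high levels, a chirp can shrink the basal cochlear response that wave I relies on, probably because its low frequencies excite the base ahead of its high ones, and extra low-frequency energy seems to worsen this. If canal electrodes are poorly tolerated, use mastoids with more sweeps.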